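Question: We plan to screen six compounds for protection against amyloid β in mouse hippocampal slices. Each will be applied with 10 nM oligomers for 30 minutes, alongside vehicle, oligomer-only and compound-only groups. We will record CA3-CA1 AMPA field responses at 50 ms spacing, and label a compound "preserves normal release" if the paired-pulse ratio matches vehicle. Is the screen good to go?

Best answer: People will ask whether the compounds affect transmission by themselves, but you already have groups for that. Look instead at your pass criterion, which rewards a lack of change in an indirect indicator. If the challenge disturbs both the quantity you care about and the machinery that displays it, the indicator can look normal with no protection at all.

You are viewing release through AMPA receptors. Low oligomer doses can increase release, although higher ones can reduce it, and at 10 nM the expected drop in the ratio may fail to appear. One suggestion is that the first pulse normally desensitizes receptors and trims the second response, whereas oligomers desensitize them beforehand and so remove that trimming. This is unreplicated, and labs get mixed answers on whether the trimming normally occurs. If it applies to you, oligomer-only slices could match vehicle, and six useless compounds could all pass.

So an unchanged ratio cannot certify unchanged release. First use FM1-43 unloading or pHluorin imaging to see whether your oligomers alter release, and then judge compounds by whether they prevent that change.

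As a secondary check, pilot vehicle and oligomer groups with desensitization blocked by 100 µM cyclothiazide in both. Let responses settle for at least 10 minutes, then record 25 and 50 ms pairs before and after treatment. Cyclothiazide can affect release and inhibition too, so measure what it does in your hands against time-matched slices that never receive it.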